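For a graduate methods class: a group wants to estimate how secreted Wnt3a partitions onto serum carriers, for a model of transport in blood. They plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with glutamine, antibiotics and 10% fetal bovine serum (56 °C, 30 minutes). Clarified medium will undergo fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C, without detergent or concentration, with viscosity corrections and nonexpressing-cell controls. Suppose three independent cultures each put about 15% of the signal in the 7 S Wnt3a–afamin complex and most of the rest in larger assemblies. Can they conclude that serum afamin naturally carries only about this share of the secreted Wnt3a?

We first ask whether 15% describes what is in the tube. With no detergent or concentration step, we have avoided two obvious ways of rearranging a lipidated protein. Nonexpressing controls account for serum fluorescence, and viscosity corrections support the sedimentation assignment. The largest aggregates could be lost during clarification or acceleration, but counting them would only lower afamin's share. GFP could alter assembly, so strictly our number describes the fusion, though the 7 S peak shows that it can still bind afamin.

Next we ask whether the carriers in the tube represent those in blood. The serum has spent half an hour at 56 °C. That treatment is meant to inactivate complement, but it also partially unfolds and aggregates other proteins and can alter lipoproteins. Afamin has to be properly folded to shelter Wnt's lipid, and Wnt that finds no carrier tends to associate with itself or other hydrophobic partners. Heating could therefore both shrink the 7 S peak and enlarge the faster fraction, giving just the pattern we see. We do not know how much afamin binding survives this treatment, so this is a plausible bias of unknown size. Three cultures cannot expose it because all received heated serum, and the nonexpressing controls contain no tagged Wnt to report on binding.

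Supply matters too. We have fetal bovine afamin at a tenth of its serum concentration, facing Wnt from overexpressing cells. If functional afamin is limiting, 15% mostly reflects the ratio of carrier to Wnt, and any heat damage would lower it further.

We therefore cannot call 15% the natural share, and using it in a blood model risks substantially underestimating transport by afamin. We should repeat the cultures with heated and unheated portions of one serum lot, and vary the serum concentration to see whether the share rises with carrier supply.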